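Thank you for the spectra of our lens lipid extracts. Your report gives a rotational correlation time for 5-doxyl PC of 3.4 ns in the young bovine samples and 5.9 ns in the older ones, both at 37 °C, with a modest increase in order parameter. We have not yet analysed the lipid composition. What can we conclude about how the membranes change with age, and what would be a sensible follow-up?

The older membranes restrict the probe more near carbon 5, with motion about 1.7 times slower and slightly greater order. More cholesterol and sphingolipid is the likeliest explanation, but these spectra cannot establish the cause or describe the bilayer centre. Extracts also omit protein effects. Cholesterol may slow this probe while ordering native chains without slowing them, though that is uncertain for lens lipids.

I would follow up in this order:

1. Measure the cholesterol to phospholipid ratio, then phospholipid classes and saturation by mass spectrometry.
2. Add cholesterol to young extracts to match the older ratio. Reproducing the older spectrum would show that cholesterol is sufficient.
3. Run 16-doxyl PC to probe the centre, comparing correlation times by slow-motion simulation where needed.
4. Before claiming that native lipids move more slowly, check by NMR relaxation.

Use several animals per age, and separate cortex from nucleus, since older lenses contain more aged fibre cells, which could itself explain the difference.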